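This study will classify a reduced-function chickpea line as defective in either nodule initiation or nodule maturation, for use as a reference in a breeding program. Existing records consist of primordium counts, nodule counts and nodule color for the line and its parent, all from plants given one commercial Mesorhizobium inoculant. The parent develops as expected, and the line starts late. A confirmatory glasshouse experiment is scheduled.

Classification will require a second, highly compatible strain, selected by parental shoot dry weight under low nitrogen. A suboptimal inoculant can inflate a weak allele's early delay without slowing the parent. Both genotypes will receive each strain concurrently at equal density. At each harvest, the primary contrast for each count will be (mutant minus parent with the commercial strain) minus (mutant minus parent with the compatible strain), with its confidence interval. Only defects found with both will determine classification. Those that change will be reported as strain-dependent. Evidence from other legumes is sparse, so no effect size is assumed.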